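Someone who clones environmental DNA naturally assumes that one clone carries one fragment. Yet a single circle can hold two unrelated fragments and two copies of the cloning vector. Short-read assembly collapses those copies, so strangers look like neighbours. Whenever a method can't resolve a compound object, it credits one unit with the contents of several.

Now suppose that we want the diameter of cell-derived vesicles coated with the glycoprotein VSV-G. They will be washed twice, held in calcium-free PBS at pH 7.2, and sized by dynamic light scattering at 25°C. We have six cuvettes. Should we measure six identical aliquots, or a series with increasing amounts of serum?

Our scattering object corresponds to the clone, and each vesicle to a fragment. If vesicles travel together, we'll report too large a diameter, six times over. Unlike joined DNA, though, these units may be separable by changing the liquid.

Lentiviral vectors with this coat self-aggregate near 400-500 nm when serum is scarce relative to virus, probably through envelope sugars, and more serum disperses them. For vesicles that is only a suspicion, so choose the series. Use 0, 2 and 10% serum, each with a vesicle-free blank, keeping the pH below 7.4. A cluster peak should shrink. Because serum scatters too, confirm that the vesicle signal then passes a 0.2 µm filter.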